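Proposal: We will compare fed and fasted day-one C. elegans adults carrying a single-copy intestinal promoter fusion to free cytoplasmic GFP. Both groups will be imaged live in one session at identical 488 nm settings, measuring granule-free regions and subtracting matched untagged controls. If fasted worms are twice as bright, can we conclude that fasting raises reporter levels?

Review: Day-to-day laser drift is no concern, since the groups share a session.

Working around background to keep a specimen intact resembles cases where a harsh treatment is needlessly avoided. Signals often outlast such treatment when something holds them in place. In adult worms, brief fixation in 95°C water nearly eliminates gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally stay bright and correctly located.

This GFP, however, has no anchor. Soluble reporters become dim or disorganized after heating, which would spoil the very quantity being compared. Image live as proposed, in 3 mM levamisole. A reproducible doubling after subtraction would support the conclusion that fasting raises intestinal reporter levels.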